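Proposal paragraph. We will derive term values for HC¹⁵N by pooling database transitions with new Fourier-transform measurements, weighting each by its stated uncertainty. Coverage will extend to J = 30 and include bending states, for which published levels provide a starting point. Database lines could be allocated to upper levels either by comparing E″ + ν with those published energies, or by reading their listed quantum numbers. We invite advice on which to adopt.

Review. The two options differ in whether a record's destination is decided by its values or by a tag attached to them. Tags can be corrupted while values remain excellent. Uncertainty weighting offers no defence, because a precise value in the wrong pool simply pulls harder.

Under the second option, the tag is the P/Q/R branch. Each line whose upper J is overstated by one would drag its pool downward, arriving about 30 cm⁻¹ low at J = 10. Understated values would pull upward, and mistakes involving Q would mix your e and f levels. You might then reject your own good measurements as outliers.

I favour the first option, with an addition. Established databases can mislabel branches extensively without disturbing positions, intensities or lower states. For ordinary HCN in HITRAN2020, this affects some four in ten fully assigned lines. That evidence concerns one isotopologue in one release, with no known cause, so please measure the rate in yours.

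Obtain the parent list if you can, and identify lines there by exact lower assignment, wavenumber to 0.005 cm⁻¹ and intensity to a factor of two, taking care over isotopic abundance scaling. Use your energy test, restricted to allowed levels with J′ = J″ − 1, J″ or J″ + 1, to settle disagreements, or on every line if the parent is unavailable. Report the relabellings separately, and pool only after branch and parity are corrected.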